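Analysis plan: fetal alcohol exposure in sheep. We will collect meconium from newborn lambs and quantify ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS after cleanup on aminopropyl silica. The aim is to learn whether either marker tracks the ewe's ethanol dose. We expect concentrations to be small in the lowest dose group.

Methanolic ammonia, although effective for standards, leaves large interferences with human meconium, so lamb material warrants a check. We will retain the hexane lipid steps and release EtS using ammonia in acetonitrile, which bench experience shows leaves EtG and impurities behind. Methanol containing 1% formic acid will remove impurities, and methanol containing 3% will release EtG. Calibration will be matrix-matched.

Spiked lamb and human meconium will first be processed together, with every fraction assayed for both markers and interferences. We will adopt the procedure only if recovery and cleanliness carry over.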